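A yeast geneticist would naturally expect the largest CRISPR colonies to be the successes. With nuclease and guide driven by duplicate GAL1 promoters, they tend to be failures, probably because recombination has rid them of the machinery that slows their neighbours.

Sickly yeast carrying an essential gene as two overlapping pieces can likewise look healthier after growth in rich medium, probably because cells that rebuild the gene spread. In each case, escaping a cost earns more descendants.

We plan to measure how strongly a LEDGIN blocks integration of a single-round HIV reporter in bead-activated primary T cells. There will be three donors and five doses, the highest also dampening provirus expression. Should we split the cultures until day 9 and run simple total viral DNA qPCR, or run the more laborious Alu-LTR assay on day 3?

The first option allows many divisions before anything is counted, enough for a modest growth difference to reshape a population. Cells expressing viral genes correspond to the struggling yeast, and appear to be outgrown. Those with silenced proviruses escape the cost, although, unlike the yeast, they need no rearrangement to do so. Untreated cultures therefore lose copies that high-dose cultures keep, and an effective inhibitor can seem useless or even stimulatory.

Take the second option. Waiting clears unintegrated DNA at the price of a flattened or inverted curve. Express day 3 Alu-LTR counts per cell, and divide by vehicle. Keep part of each culture for the same assay around day 7. A day 7 to day 3 ratio that grows with dose points to selection.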